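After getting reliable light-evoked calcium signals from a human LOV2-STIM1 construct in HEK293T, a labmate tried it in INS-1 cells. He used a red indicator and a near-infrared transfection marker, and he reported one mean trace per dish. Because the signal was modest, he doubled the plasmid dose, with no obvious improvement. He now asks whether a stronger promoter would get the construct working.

A stronger promoter could make matters worse. An actuator that depends on native Orai can lose effectiveness as its level climbs, despite working almost universally in HEK293T. That behavior is documented in just one β-cell line, so he needs to check INS-1 directly, and dish averages cannot show it.

He should score all marked cells individually, faint and silent ones included, as (F − F0)/F0 about 100 seconds into illumination, with F0 taken before stimulation. Next he should graph the scores against marker intensity and test the correlation two-sided. A second graph of F0 against intensity will show whether raised baselines are depressing the scores.

If faint cells do best, the useful cloning job is to put human Orai1 on the actuator's transcript and run that construct beside the original. With its matching channel supplied, the actuator should work about equally well across expression levels, and recovery in the bright cells is the result to look for. Using less DNA is the alternative, and the right choice if native Orai is what interests him.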